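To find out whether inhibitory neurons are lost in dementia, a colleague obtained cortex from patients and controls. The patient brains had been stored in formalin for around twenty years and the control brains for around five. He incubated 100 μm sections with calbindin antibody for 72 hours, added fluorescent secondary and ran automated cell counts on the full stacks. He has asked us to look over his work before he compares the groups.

Comparing these counts could report unstained neurons as dead ones. One incubation may miss the interior of archived sections, possibly more so in the longer-stored patient tissue. He should check for a mid-depth dip in labeling and, if it appears, stain adjacent sections. These need 18–24 hours of ultraviolet exposure to cut autofluorescence, then three successive 72-hour incubations, each in new primary at the usual 1:200–1:250, and two 2-hour incubations in new secondary. This often recovers deep cells without retrieval or clearing. The groups can be compared once both label evenly from face to face.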